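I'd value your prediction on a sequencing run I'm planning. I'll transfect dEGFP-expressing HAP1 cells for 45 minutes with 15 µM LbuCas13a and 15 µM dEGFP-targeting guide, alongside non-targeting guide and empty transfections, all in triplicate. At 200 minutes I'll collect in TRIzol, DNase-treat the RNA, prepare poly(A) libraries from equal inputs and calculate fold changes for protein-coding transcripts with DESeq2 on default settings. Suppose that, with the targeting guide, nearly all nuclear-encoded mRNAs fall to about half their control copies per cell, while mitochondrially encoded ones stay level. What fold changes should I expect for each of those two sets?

I'll follow the RNA through each step. Transfection stress is shared with the controls, and TRIzol and DNase shouldn't favour either set. Poly(A) selection also discards the upstream pieces of cleaved transcripts, which could create 3′ bias and scatter between genes, but it captures most mitochondrial mRNAs and shouldn't erase a twofold difference between the sets.

Equal input does something more serious, because it discards information about RNA per cell. DESeq2 then calculates size factors from the median ratio across genes, assuming that the typical gene is unchanged. Here thousands of nuclear genes have halved and only 13 mitochondrial protein-coding genes have held steady. The median follows the nuclear set, so essentially the whole loss is normalised away: 0.5 divided by 0.5 is 1, while 1 divided by 0.5 is 2.

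I therefore expect nuclear-encoded mRNAs to appear unchanged, at a log2 fold change near 0, and mitochondrial mRNAs to appear doubled, near +1, against either control. To recover the true values of about −1 and 0, I'd add polyadenylated spike-ins per cell at lysis and estimate size factors from those. The mitochondrial transcripts could also serve as controlGenes, provided their stability is independently confirmed.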